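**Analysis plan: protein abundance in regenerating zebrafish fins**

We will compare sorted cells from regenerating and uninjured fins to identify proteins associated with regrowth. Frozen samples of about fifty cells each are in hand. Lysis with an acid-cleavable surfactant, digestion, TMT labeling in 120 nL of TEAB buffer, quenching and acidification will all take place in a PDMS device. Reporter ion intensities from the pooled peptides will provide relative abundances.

A hasty analysis could report lower protein abundance where sample had simply been pushed out of a chamber. The conventional hydroxylamine quench, once formic acid follows, can cause bubbling and darkening in PDMS. We will therefore quench with Tris, which avoids this without a change of buffer.

Each chamber will receive 40 nL of 200 mM Tris, pH 8, after one hour of labeling. We will shake the device for another hour to allow for slow mixing. We will then add 160 nL of 10% formic acid and hold at 40 °C for 55 minutes to cleave the surfactant, before pooling and C18 desalting.

Because the incompatibility is known only qualitatively, with no measure of peptide loss, a photographed blank run will precede the samples. Any bubbles or darkening will prompt repeats omitting the quencher and TEAB in turn.

Before comparing fins, we will search with TMT as a variable modification and report fully labeled matches separately, since counting every tagged match overstates completeness.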